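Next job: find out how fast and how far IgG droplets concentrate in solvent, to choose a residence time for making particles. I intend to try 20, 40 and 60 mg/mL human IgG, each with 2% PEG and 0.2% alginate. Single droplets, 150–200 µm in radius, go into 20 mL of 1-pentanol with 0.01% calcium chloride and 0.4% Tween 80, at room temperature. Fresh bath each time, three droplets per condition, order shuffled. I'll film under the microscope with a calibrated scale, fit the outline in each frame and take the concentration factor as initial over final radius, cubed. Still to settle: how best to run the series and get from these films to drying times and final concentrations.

Run the series as planned, filming each droplet from entry until its radius has clearly levelled off. Take drying time as the time to come within 2% of the plateau radius, and final concentration as starting concentration times (initial radius/final radius)³. Report the mean and spread of the three droplets per condition. Divide each time by initial radius squared, scale to the production droplet size, and set the residence time from the slowest condition with a margin of perhaps 50%.

The scaling follows because drying is limited mainly by water diffusing away through the pentanol. A 200 µm droplet should take about 1.8 times as long as a 150 µm one, and my rough expectation is several minutes to a quarter of an hour. Each droplet is only 14–34 nL, so 20 mL of fresh solvent stays far from saturation. IgG is essentially insoluble in pentanol, so volume loss gives concentration directly. Careful focusing matters, since a 2% error in the radius ratio becomes about 6% in concentration.

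Could calcium gel the droplet early enough to stall shrinkage? It may gel during drying, but 0.2% alginate makes an open mesh that water crosses easily. Its stiffness is roughly in the kilopascal range, against megapascals or more of osmotic pull from the solvent, so it will shrink with the droplet. The same calcium will also be present in production, so these curves are the ones I need.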